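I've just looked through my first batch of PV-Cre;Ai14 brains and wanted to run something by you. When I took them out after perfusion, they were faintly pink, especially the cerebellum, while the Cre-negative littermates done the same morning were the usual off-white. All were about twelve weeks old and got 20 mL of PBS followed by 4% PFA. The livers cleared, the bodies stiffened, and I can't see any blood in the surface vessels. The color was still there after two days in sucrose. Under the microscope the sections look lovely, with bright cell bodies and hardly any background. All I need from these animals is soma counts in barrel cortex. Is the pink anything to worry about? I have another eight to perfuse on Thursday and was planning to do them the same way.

The pink is nothing to worry about, so perfuse Thursday's eight the same way. You're almost certainly seeing tdTomato itself, which Ai14 expresses strongly enough to tint tissue in room light. The cerebellum shows it most because Purkinje cells and molecular layer interneurons express parvalbumin. Your off-white littermates, cleared livers and clean sections all argue against residual blood.

A few things will help keep the counts comparable:

1. Match the post-fixation time and section thickness to the first batch, and store the tissue in the dark. The native fluorescence needs no antibody amplification.
2. Set the exposure so that somata aren't saturated, since bright neighbors can merge, and keep your counting rules the same throughout.
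3. Add DAPI to help place the layer boundaries and find the barrels in layer 4, then sample matched levels in each animal.
4. Report the counts as tdTomato-positive cells. The reporter marks any cell that has ever expressed Cre, and PV-Cre can label some layer 5 pyramidal neurons in somatosensory cortex. If you want to call them PV interneurons, check the morphology and stain a few sections for parvalbumin.

The color also makes a handy informal genotype check at dissection. If a brain is much redder than the rest, check its sections for widespread germline recombination before including it.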